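To someone simulating a brain circuit, scrambling its trained connections seems a clean way to ask whether the learned arrangement matters. But scrambling can also leave busy neurons with too little restraint, probably upsetting the whole network's activity. The arrangement then appears more valuable than it is.

Protein chemists have their own version. They substitute amino acids to stop phosphate tags being attached, and can inadvertently weaken a neighbouring docking site, probably because the docking protein grips those positions too. The mechanisms are unrelated, but each supposedly precise test causes a second injury.

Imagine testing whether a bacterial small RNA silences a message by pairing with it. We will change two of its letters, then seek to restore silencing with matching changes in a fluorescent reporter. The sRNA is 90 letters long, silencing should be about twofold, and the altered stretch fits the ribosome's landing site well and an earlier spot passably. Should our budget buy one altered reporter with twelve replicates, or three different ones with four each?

The thing being changed may do double duty, and such things seldom lose only the duty we have in mind. The two letters are our scramble, and lost pairing at the earlier spot is the second injury. In this experiment, overlooking it would hide a true effect: mend the landing site alone, and silencing may stay broken, however precisely we measure it.

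Buy the three reporters. One stretch of sRNA can pair with two places on a message, so changing a real site may neither restore silencing by the mutant nor stop silencing by the original. Nobody knows how common this is. Before ordering, search the message's leader and opening codons for every fit, however modest. If there are two, alter one, the other and both. Test these and the unaltered reporter with no sRNA, the original and the mutant before giving up on direct pairing.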